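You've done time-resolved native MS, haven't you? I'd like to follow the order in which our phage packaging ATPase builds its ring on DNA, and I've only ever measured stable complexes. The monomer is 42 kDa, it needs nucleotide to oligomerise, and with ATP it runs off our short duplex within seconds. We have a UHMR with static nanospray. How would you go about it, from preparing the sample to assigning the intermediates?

I haven't run experiments myself, but I'd start by stalling the motor so that assembly is the only thing changing. Manual mixing and static nanospray have a dead time of roughly 30 to 60 seconds, too slow for your ATP reaction. Try ATPγS first, then AMP-PNP, or a Walker B mutant with ATP if the analogues assemble poorly. Mass photometry is a quick way to screen them. Small changes at the nucleotide site can leave a ring unfinished in some ATPases, though not necessarily yours, so check that each analogue or mutant reaches the full ring mass.

Exchange the protein into 150 to 200 mM ammonium acetate at pH 7.5, and anneal and desalt the DNA in the same. Start with 5 to 10 µM monomer, 1 µM duplex long enough for one ring, and 50 to 100 µM each of nucleotide and magnesium acetate. Avoid sodium salts, as adducts will hide nucleotide occupancy.

Tune on the finished ring, about 210 kDa plus DNA if it's a pentamer. Try 1.0 to 1.3 kV, a capillary at 150 to 200 °C, and resolution around 6,000, raising in-source trapping only enough to resolve the peaks. Then freeze the settings, trigger with nucleotide, load immediately and acquire continuously, averaging in 5 to 10 second bins. Repeat three times and check late points with fresh tips, because prolonged spraying shifts the pH. If assembly is too fast, cool or dilute the reaction, or move to continuous-flow capillary mixing for subsecond times.

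Deconvolve with UniDec and assign each mass as protein plus DNA plus nucleotide, choosing a duplex whose mass isn't near 21 or 42 kDa. DNA-bound species growing in 42 kDa steps suggest sequential addition, whereas free oligomers appearing first suggest preassembly. True intermediates should rise and fall as the ring accumulates, so fit the courses globally, remembering that intensities are only semiquantitative.

Run controls without DNA and without nucleotide, plus a dilution series to expose nonspecific clustering. Watch especially for a ring missing one subunit: unusually low charge, alongside highly charged monomer, means it was made in the gas phase.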